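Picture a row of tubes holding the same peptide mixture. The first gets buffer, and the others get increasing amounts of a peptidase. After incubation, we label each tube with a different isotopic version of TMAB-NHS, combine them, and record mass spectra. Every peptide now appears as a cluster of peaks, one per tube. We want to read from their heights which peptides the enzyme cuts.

You will be tempted to call every shortened peak cleavage. But each tag can bring its own impurities, which iodinate tyrosine and histidine and cyanylate cysteine, draining the ordinary peak. In an enzyme tube, that imitates digestion. In the control, it conceals digestion. So search for the additions: 125.897 or 251.793 daltons for iodination, and 24.995 for cyanylation. Then, by default, leave every peptide containing those residues out of your quantification. Does that include the unmodified form? Yes, because that is the very form being drained. Your conclusions must call those three residues untested.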